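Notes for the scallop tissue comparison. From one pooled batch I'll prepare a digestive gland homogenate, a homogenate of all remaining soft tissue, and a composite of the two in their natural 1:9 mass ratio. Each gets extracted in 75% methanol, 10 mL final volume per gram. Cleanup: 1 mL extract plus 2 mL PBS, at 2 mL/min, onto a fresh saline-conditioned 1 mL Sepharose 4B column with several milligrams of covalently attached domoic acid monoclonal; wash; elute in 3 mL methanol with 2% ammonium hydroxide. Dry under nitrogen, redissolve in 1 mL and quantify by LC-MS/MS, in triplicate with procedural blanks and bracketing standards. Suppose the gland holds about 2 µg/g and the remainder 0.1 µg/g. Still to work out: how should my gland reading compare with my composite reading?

We can begin with the mass balance. One part gland at 2 µg/g plus nine parts remainder at 0.1 µg/g gives a composite of 0.29 µg/g. Each millilitre of extract represents 0.1 g of tissue, so we load 200 ng from the gland and 29 ng from the composite.

Could the column flatten that difference by saturating? Taking 3 mg of antibody, we have roughly 40 nmol of sites, enough for about 12 µg of domoic acid. Even if coupling leaves only a tenth active, we have about six times the gland load.

Next we ask what the methanol does besides extracting. PBS dilutes it to 25%, which could weaken binding, but immobilised antibodies commonly tolerate that level briefly, and loading takes only 90 seconds. With sites in large excess, a modest loss of affinity would cost both samples a similar fraction, leaving the ratio intact. The ammoniacal methanol may well denature the antibody, but that releases the analyte, and each column is fresh. The covalent linkage keeps the antibody largely on the Sepharose, which itself has little attraction for this small, polar acid in saline.

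Finally, could later handling selectively lower one reading? Phosphate, salt and gland components can suppress ionisation, but the wash removes most tissue material, and residual salts should be similar in both eluates. Ammonia leaves under nitrogen while domoic acid remains, and it should redissolve readily in an aqueous solvent. We would need a severalfold recovery difference to erase the contrast, and these steps are unlikely to produce one.

So we expect the gland to read about seven times the composite: roughly 200 versus 29 ng/mL in the final vials, or 2 versus 0.29 µg/g, with both perhaps slightly lowered by recovery losses. The gland supplies about 69% of the composite's domoic acid.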